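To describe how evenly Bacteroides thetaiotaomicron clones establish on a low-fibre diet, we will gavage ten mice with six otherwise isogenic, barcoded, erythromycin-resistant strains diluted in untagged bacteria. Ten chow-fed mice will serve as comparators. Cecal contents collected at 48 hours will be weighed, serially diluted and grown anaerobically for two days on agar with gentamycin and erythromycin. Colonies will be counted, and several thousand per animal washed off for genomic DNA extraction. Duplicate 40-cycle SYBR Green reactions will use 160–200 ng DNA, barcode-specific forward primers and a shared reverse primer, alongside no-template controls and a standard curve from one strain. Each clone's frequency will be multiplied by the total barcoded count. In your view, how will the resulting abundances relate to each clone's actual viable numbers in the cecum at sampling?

The barcodes are measured after two days of growth on agar, so the qPCR reads each clone's share of colony biomass. That would misrepresent the cecum if some clones plated more efficiently or consistently made larger colonies. Here the strains are isogenic, carry the same resistance and grow on the same plates, so there is little reason for either. Random differences in colony size average out across several thousand colonies, and both diet groups go through the same procedure. Plating also usefully excludes dead cells and the untagged majority, while B. thetaiotaomicron is naturally resistant to gentamycin.

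Frequency multiplied by the total barcoded count should therefore track each clone's viable abundance at sampling, expressed as CFU per gram, within ordinary plating and qPCR error. In a pool of 3,000 colonies, a clone at 10% contributes about 300, with roughly 6% sampling error, while clones near 0.1% approach the detection limit. Large differences between clones will reflect real unevenness in the cecum, and the method suits the diet comparison.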